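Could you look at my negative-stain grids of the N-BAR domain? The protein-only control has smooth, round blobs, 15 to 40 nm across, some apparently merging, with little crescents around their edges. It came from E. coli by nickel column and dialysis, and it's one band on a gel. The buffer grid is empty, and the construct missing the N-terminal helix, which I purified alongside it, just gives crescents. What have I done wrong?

Probably nothing. My best bet is that the blobs are E. coli lipid carried through by the amphipathic N-terminal helix. The crescents fit BAR dimers, and smooth merging blobs suggest small vesicles or lipid-protein particles. Nickel and dialysis won't reliably remove lipid, and a protein gel won't show it. Helix-driven aggregation is the runner-up, although that usually looks more ragged. Deleting the helix would remove either, so your truncation can't tell them apart.

To check, extract equal amounts of both proteins and a buffer blank with chloroform and methanol, run TLC beside E. coli lipids, and stain with primuline or iodine. Phosphatidylethanolamine and phosphatidylglycerol enriched in the intact construct would confirm carryover.

For the next prep, spin the lysate at 100,000 g for 45 minutes. Wash the loaded resin with 20 column volumes containing 500 mM NaCl and 1% CHAPS, then at least as much without detergent, since traces will disturb liposome assays. Finish on Superdex 200, keep the dimer peak and make fresh grids. Spinning and gel filtration may also rescue your current batch.

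If there is no lipid, try fresh dimer fractions in 300 mM salt, diluted to about 0.02 mg/mL just before staining. Hold off on tubulation comparisons until the control is clean. Purify both constructs the same way and repeat the TLC, since they may still retain different amounts of lipid.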